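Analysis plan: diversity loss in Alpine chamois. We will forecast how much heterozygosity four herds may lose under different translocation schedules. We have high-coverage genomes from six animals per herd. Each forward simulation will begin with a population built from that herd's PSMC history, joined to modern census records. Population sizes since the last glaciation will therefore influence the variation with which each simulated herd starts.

Because the simulations would inherit any false boom, we will first fit every animal with `-p` set to `"4+25*2+4+6"`, `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. A single herd-wide setting is unsafe, since dividing the first interval removes spurious peaks in some genomes and introduces them in others. Each animal will contribute the fit whose worst recent spike is smallest, measured as an interval's effective size divided by its higher neighbor's. This score has no validated cutoff. Periods that spike in all three fits will remain unresolved, and herd differences must also appear under one shared pattern.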